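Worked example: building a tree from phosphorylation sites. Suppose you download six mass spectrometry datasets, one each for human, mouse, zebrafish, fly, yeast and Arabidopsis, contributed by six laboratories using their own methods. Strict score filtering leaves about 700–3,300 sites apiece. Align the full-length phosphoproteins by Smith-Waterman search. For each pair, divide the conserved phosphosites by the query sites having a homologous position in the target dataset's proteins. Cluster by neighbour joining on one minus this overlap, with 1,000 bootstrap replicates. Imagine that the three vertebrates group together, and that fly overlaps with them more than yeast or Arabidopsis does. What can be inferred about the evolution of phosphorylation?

My first concern is that each species comes from a different laboratory. Enrichment chemistry, tissue and growth conditions all affect which sites are seen, and 700–3,300 sites is a small sample of any phosphoproteome. Many conserved sites will therefore be scored as unshared. Restricting the denominator to positions in the target dataset's proteins helps with missing proteins, though not with missed peptides.

Could that produce this tree? The three vertebrate laboratories would need to share biases, with the fly laboratory happening to be intermediate. That is possible, particularly if similar tissues were used, but nothing given suggests it. Unrelated technical differences would more likely scramble the known relationships than reproduce them. I expect them to depress overlaps and distort branch lengths, but they are a poor explanation for the ordering. Bootstrapping would not reveal such biases, so my reassurance comes from agreement with the independently known phylogeny.

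I also wonder how much of this is ordinary sequence divergence. Close relatives retain more serines, threonines and tyrosines at aligned positions, along with their kinase motifs, so overlap could follow relatedness without any special selection on phosphorylation. Still, losing the residue really does remove the site. This limits what I can say about the cause without making the pattern false. To argue for selection, I would need a comparison with matched residues not known to be phosphorylated in the same proteins.

I would infer that these phosphoproteomes carry an evolutionary signal strong enough to show through the differences in method: closer relatives share more sites, consistent with ancestral sites being inherited and progressively lost or gained. I would trust that broad ordering, without treating the overlaps as true conservation percentages, the branch lengths as evolutionary rates, or any undetected site as a demonstrated loss.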